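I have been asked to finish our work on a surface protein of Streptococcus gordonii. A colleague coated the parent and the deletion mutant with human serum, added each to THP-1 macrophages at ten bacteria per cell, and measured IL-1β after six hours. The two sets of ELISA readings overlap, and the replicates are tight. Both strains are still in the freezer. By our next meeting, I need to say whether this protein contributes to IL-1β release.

I know how many bacteria entered each well, but how many entered the macrophages? A deletion can increase ingestion, especially after serum opsonization. If release were proportional to load, twice the uptake would hide half the activity per bacterium, however tight the replicates. Lower uptake would instead exaggerate the protein's role.

I cannot assume masking, though. Extracellular bacteria can trigger IL-1β, and opsonization can itself suppress it. I need to measure the load and test whether it matters.

1. I will run both strains with and without opsonization together, plate the inocula, and compare growth in the infection medium.
2. I will spin the bacteria briefly onto the cells, allow 30 minutes of uptake, and apply antibiotics for an hour, confirming extracellular killing of both strains.
3. After washing and gentle lysis, I will count colony-forming units (CFU). Percent uptake is 100 × intracellular CFU / inoculum CFU.
4. Parallel wells will stay in antibiotics and supply both IL-1β and CFU at six hours. Percent survival is 100 × later CFU / initial intracellular CFU.
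5. Because plating misses rapidly killed bacteria, I will stain with one color before permeabilization and another afterward. Internal bacteria carry only the second.
6. I will test every strain and opsonization combination with and without cytochalasin D, verifying by staining that it blocks entry.

That last step decides the interpretation. Equal release with more mutant inside suggests a hidden contribution if blocking lowers release, or if titrating the inocula to matched loads exposes a deficit. If a verified block changes nothing, I cannot blame uptake. Dividing IL-1β by CFU is no substitute, since that assumes linearity.

If uptake, survival, and release all match, I will report no detectable contribution at comparable load, allowing for redundant stimuli. Today I can report only similar release at equal opsonized input, with the protein's role unresolved.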